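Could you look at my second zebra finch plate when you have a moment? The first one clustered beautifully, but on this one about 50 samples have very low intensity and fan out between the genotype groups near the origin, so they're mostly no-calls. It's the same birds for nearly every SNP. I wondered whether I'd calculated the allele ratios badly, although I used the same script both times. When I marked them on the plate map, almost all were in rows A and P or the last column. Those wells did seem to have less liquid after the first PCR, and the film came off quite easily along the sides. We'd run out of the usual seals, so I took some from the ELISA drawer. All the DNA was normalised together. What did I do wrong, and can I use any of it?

This looks like evaporation during the first PCR, and your script is very unlikely to be at fault. ELISA seals generally aren't made for thermal cycling, so the edges lift and those wells amplify poorly. With so little signal, allele ratios are mostly noise, which gives you the fan.

Most of the plate should be usable:

1. Exclude the 50 or so weak samples entirely, including their successful calls, since allele dropout can make heterozygotes look homozygous.
2. Recluster the rest and keep samples with call rates above about 90 to 95%. Check that the clusters match plate one, and look for low intensity or low heterozygosity in the remaining edge wells.
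3. Repeat the failures from the original DNA in interior wells, with a few good birds and a water control. Topping up the old reactions won't rescue them.
4. Use PCR-rated film or a heat seal, press firmly around the rim, and spin down. Check volumes after PCR before spending more reagents.

If any bird fails again, check its DNA and re-extract if needed, particularly the few that weren't on an edge. Should you ever need to substitute seals again, cycle a plate of water at your usual reaction volume first and see whether the outer wells lose any.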